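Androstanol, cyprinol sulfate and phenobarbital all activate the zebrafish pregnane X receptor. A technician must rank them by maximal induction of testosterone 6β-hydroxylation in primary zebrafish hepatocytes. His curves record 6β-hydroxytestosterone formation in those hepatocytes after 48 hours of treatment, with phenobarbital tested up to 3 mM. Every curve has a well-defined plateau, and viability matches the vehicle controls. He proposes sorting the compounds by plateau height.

**When would sorting by height mislead him?** It could mislead if receptor reporter signals stood in for hepatocyte activity. Steroids and bile salts can fall short of their reporter performance, perhaps because liver cells metabolize them.

**Does that concern apply here?** It does not, because he measured the desired reaction in the intended cells. Any compound loss is already reflected in his curves.

**What should he do next?** He should fit each curve with the Hill equation, order the maxima as proposed, and report their confidence intervals.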